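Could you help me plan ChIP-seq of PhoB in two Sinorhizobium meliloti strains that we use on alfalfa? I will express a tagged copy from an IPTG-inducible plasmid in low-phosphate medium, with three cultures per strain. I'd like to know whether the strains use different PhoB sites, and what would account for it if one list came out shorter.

A peak list arises when protein binds DNA, an antibody recovers it, and software keeps the signals above a cutoff. Real sites can fall short. With inducible CovR in group B Streptococcus, one low dose can make shared sites seem strain-specific, so check for this with PhoB.

Use a low and a higher IPTG dose in both strains, with uninduced and untagged controls. Quantify PhoB by Western blot and its phosphorylation by Phos-tag. Hold thresholds constant, and accept a site as shared when each strain passes at either dose. Compare enrichment at each promoter and, separately, each non-promoter site, leaving faint signals unresolved.

Why a list comes out shorter is less certain. For CovR, lower phosphorylation is a candidate, since phosphorylation strengthens promoter binding in vitro. Less protein or poorer recovery would also fit. Labs report different relationships between phosphorylation and binding, and sites can be hidden in either strain.

That uncertainty leaves the plan intact. Run both doses, and review your gels and genome alignments before declaring any site specific.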